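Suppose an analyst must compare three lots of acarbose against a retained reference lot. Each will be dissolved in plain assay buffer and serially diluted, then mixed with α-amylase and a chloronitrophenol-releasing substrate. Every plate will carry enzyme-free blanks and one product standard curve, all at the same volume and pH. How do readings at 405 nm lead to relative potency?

These wells contain no plant pigment preparation, and acarbose is colorless. That matters because black carrot anthocyanins can give undiminished optical rates yet inhibit by calorimetry at a higher dose, perhaps through an optical artifact. Reports from different labs are mixed, so anyone using such material should compare standard curves with and without it, and recheck undiminished rates calorimetrically.

For acarbose, start from the Beer–Lambert law:

A(t) = B + kP(t).

Here B is background, P is product concentration, and k is the standard curve's slope. Differentiating removes constant background, and subtracting the blank removes nonenzymatic change. The corrected slope is therefore s = kv, where v is the enzymatic rate.

Dividing an inhibited well by the control gives

sᵢ/s₀ = (kᵢ/k₀)(vᵢ/v₀).

With the same buffer, pH and path length throughout, kᵢ = k₀, so fractional inhibition is 1 − sᵢ/s₀. Fit this against log concentration to obtain each IC₅₀. Relative potency is the reference IC₅₀ divided by the lot's IC₅₀.

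The analyst should proceed with ordinary blanks and one curve per plate.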